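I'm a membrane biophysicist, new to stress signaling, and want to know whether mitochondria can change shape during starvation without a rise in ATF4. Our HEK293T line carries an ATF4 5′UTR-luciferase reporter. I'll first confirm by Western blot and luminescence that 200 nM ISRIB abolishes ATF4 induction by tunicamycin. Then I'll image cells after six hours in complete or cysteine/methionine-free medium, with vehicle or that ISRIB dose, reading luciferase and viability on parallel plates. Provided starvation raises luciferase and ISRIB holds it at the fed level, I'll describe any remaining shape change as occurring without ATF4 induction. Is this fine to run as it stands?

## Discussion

The claim concerns endogenous ATF4 protein in starved cells, whereas the measurement in those cells is light from a reporter carrying its upstream untranslated region. The two are compared only under tunicamycin, so their agreement during starvation needs examining.

One concern is that ISRIB loses effectiveness when eIF2α phosphorylation is very high. The requirement that luciferase stay at the fed level should catch a gross failure of that kind. Cell death could lower luminescence and fragment mitochondria, but viability is being measured. Starvation might also prevent any reporter synthesis, although the required rise with vehicle would exclude that extreme.

A subtler mismatch remains. The reporter captures translational control through the upstream open reading frames, while ATF4 abundance also depends on transcription of its own gene and degradation of a normally short-lived protein. Amino acid deprivation can raise ATF4 mRNA, which a reporter driven by another promoter would miss. Removing methionine also limits charged initiator tRNA and, together with cysteine loss, restricts elongation, neither of which ISRIB repairs. Luciferase at the fed level could then reflect continuing preferential translation offset by poorer overall synthesis, or enzyme left over from before starvation. Tunicamycin leaves amino acids available, so that validation tests none of these possibilities.

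ISRIB could consequently flatten the luminescence while endogenous ATF4 still rises, and every planned criterion would be met. This is a substantial risk rather than a certainty, but it bears directly on the intended conclusion.

The experiment needs one addition before it is run: an endogenous ATF4 Western blot from all four imaging conditions, sampled at an earlier point such as two hours and again at six. The shape change can be described as occurring without detectable ATF4 induction only if the protein itself stays at the fed level in starved cells given ISRIB.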